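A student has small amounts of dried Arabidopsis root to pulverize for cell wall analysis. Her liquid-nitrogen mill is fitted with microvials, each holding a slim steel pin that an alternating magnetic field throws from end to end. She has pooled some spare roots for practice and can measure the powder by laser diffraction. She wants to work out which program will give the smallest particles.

First compare 8, 10, 12 and 15 per second at equal load and duration, then tune time at the rate giving the finest powder.

To see why, write delivered energy as proportional to rate × time × energy per blow. Maximum speed looks best if the last factor is constant. If quick reversals shorten the stroke, however, that factor falls, and the product can peak midway. Blows too weak to break particles also gain little from repetition, so longer runs need not help. This mechanism is unproven, so confirm your choice on fresh loads.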